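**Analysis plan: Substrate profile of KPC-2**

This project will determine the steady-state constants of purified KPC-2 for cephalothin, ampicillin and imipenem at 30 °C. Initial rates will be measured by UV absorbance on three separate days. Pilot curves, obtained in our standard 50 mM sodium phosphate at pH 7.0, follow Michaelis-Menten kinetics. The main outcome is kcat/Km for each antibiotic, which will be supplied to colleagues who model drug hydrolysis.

**Primary measurements.** Constants will come from new curves in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, adjusted to pH 7.0 at 30 °C, with residual phosphate below 0.5 mM. The pilot data will be excluded because phosphate inhibits KPC-2 competitively. With Ki near 7 mM, 50 mM predicts up to roughly eightfold underestimation of kcat/Km, which goodness of fit cannot expose.

**Interference analysis.** The bias is best established for cephalothin, so we will assess each substrate separately. Replicate curves will cover 10, 20, 50 and 100 mM of each buffer at one pH, with NaCl added to equalize ionic strength. We will fit v = Vmax[S]/(Km(1 + [B]/Ki) + [S]) globally, [B] being buffer concentration, and test it against mixed inhibition with an extra-sum-of-squares F-test. Individual fits showing higher Km at stable kcat will support competition. The working buffer will be accepted if its concentration lies well below its Ki.

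**Reporting.** All constants will carry their buffer and salt concentrations. If the modellers need cell-like conditions, we will also supply values in 10 mM phosphate, labelled as apparent.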